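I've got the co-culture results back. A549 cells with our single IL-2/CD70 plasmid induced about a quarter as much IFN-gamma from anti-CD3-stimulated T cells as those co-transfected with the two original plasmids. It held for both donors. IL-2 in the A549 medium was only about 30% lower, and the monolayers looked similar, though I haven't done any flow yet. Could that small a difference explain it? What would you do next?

Probably not. My bet is low surface CD70 from the single plasmid. I'd stain both transfections side by side, lifting with EDTA and comparing percent positive and brightness.

- If CD70 is low, check the sequence and layout. It's a type II protein, so following secreted IL-2 and a 2A may keep it off the surface, possibly by disrupting membrane insertion. If that's your order, try CD70-P2A-IL-2 and restain. If it follows an IRES, weak translation is likelier, and the same redesign helps.
- If CD70 matches, compare both supernatants at equal IL-2 concentrations by pSTAT5, since ELISA doesn't measure activity. With a 2A, also blot for uncleaved fusion protein.

In the next co-culture, give the single-plasmid condition either extra CD70 plasmid or enough recombinant IL-2 to close the gap, equalizing DNA with empty vector. Whichever restores IFN-gamma identifies the shortfall. Meanwhile, the two original plasmids will keep your experiments moving.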